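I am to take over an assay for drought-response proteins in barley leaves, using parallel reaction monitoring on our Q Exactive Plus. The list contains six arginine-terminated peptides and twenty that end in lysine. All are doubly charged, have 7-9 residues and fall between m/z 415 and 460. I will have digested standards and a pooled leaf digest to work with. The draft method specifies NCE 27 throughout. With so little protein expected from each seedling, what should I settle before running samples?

Collision energy comes first. My six arginine peptides belong to the class that usually peaks at a direct energy of 10-12 on this machine. Converting NCE 27 would send me to about 21, and small adjustments from there would never get low enough.

For those six, I'll enter direct energy 10, the instrument's floor, and inject about 50 fmol of standard. I can score each peptide by totaling its ten largest fragment peak areas. Then I'll raise the energy by 2 per injection until the totals are plainly falling, and give each peptide its own winner. If a curve only goes downhill, as often happens, I'll write that its maximum is at the instrument limit.

I'll also run NCE as its own series, with no translation between scales. Direct energy nearly always comes out ahead on this instrument, but an occasional exception can keep its NCE setting.

The lysine peptides might share the preference for low energy, and a few injections will tell me whether reworking all twenty is worthwhile. I'll pick three and run them at direct 10, 12, 16 and 20 and at NCE 27, in shuffled order. If the low settings give more signal, I'll put the whole lysine group through the upward series. If NCE 27 is as good or better, that group stays as drafted. If the three disagree, I'll decide peptide by peptide.

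Next I need to look at the chosen fragments in the pooled leaf digest, since a large peak is little use if something else contributes to it. Wherever interference forces me onto a different quantifier, I'll read the best energy from that fragment's curve.

For now, I'm entering direct 10 for the six arginine peptides and holding the lysine group at NCE 27 until its check is done.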